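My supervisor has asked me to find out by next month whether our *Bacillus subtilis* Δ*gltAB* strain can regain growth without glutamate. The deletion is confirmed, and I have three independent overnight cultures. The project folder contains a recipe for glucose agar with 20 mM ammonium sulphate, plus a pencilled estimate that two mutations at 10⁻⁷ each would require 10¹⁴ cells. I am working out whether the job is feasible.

That estimate assumes both mutations must be present before anything grows, which depends on the medium. Without glutamate synthase, the plausible route is reversed aspartase plus aspartate transaminase, and it uses ammonium poorly. Given plenty, losing the repressor AnsR may be enough to get started. At 20 mM ammonium sulphate, I could miss those mutants entirely.

So my main plates will contain 134 mM ammonium sulphate and 74 mM urea. Beside them I will run the folder's recipe, high ammonium alone and urea addition alone. I will wash each culture, spread about 10⁷ cells per plate, and leave them at 37°C for eight days or longer. I expect repressor mutants around day three, but will also pick latecomers and check their sequencing depth for amplifications. Isolates go onto LB with glucose, in case they have lost fumarase.

Confirmation means reconstructing single and combined mutations, comparing growth with the wild type across 0–300 mM ammonium, and repeating the selection without aspartase. Huge platings can wait until I have tried more nitrogen.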